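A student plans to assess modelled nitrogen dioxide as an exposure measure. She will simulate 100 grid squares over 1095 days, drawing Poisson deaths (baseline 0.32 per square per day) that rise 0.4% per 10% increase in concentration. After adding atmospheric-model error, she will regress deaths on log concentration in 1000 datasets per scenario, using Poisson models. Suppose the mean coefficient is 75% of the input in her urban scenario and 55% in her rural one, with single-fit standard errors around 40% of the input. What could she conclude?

Let's first check whether these shortfalls could be simulation noise. With single-fit standard errors of 40%, averaging 1000 fits gives an uncertainty of about 1.3% of the input. Shortfalls of 25 and 45 points, and the gap between them, are far beyond that.

Could sparse counts bias the regression? Most square-days have no deaths, but we expect about 35,000 deaths per dataset, so small-sample bias should be negligible. That leaves the added error. Pure Berkson error would leave the slope roughly intact, so this error must have a classical-like component, with modelled concentrations varying in ways the true ones do not.

She can therefore conclude that, under her simulated error structure, modelled nitrogen dioxide understates the mortality coefficient by about 25% in the urban scenario and 45% in the rural one. A true 0.4% rise per 10% increase would appear as about 0.30% and 0.22%. The average estimates sit only 1.9 and 1.4 standard errors from zero, giving roughly 47% and 28% power at the two-sided 5% level, so a single study this size would often miss the effect. These figures carry over to real studies insofar as her simulated errors match the atmospheric model's.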